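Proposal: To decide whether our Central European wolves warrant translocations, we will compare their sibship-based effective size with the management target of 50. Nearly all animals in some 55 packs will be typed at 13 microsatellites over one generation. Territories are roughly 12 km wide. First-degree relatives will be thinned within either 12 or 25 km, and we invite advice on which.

Review: Your decision hangs on a data-cleaning radius, and the larger one exceeds the family clusters being cleaned. With nearly everyone sampled, such a rule also strips out real population structure, so it cannot be presumed the more careful choice.

Here it would delete kin across pack boundaries. Theory says that Ne should rise, but in wolves it can fall by around two-fifths. The reason is unknown and the evidence narrow. Even so, a value near 55 could emerge in the low thirties and prompt needless translocations.

Please specify 12 km, since exceeding territory width risks underestimation. Tabulate estimates and retained animals at 10, 15 and 25 km too. Validate the distance against demographic Ne, for which pack number is a rough proxy. Because that puts you close to the target, report confidence intervals, and do not recommend moving wolves on a shortfall that appears only under wide thinning.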